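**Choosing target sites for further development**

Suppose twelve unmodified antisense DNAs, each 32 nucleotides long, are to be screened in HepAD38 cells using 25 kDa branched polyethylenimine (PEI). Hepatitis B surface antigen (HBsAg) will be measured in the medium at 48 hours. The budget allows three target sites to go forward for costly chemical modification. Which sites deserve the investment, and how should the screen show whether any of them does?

The usual approach is to express each result against PEI-only wells and advance the best three, but this can reward sequences that do nothing. In HepAD38 cells, branched PEI complexed with unmodified, non-targeting DNA of 30–40 nucleotides roughly halves HBsAg in the medium. PEI alone, free oligonucleotide and PEI with a plasmid all leave it unchanged, so against any of them, twelve inactive candidates could look like twelve promising leads.

Deliver the panel with X-tremeGENE 9 or One-step DNA Transfecter instead. Both carry short single-stranded DNA into these cells without lowering HBsAg. Include a non-targeting 32-mer, and calculate for each site:

Knockdown (%) = 100 × (1 − candidate HBsAg ÷ non-targeting HBsAg).

If the screen is tied to PEI, first try a non-targeting complex as the denominator, matching length, strandedness, chemistry, dose and ratio to carrier. Run PEI alone beside it to see how much the complex itself removes.

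Spend the modification budget only on sites that reproducibly outperform the non-targeting strand, even if fewer than three qualify.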